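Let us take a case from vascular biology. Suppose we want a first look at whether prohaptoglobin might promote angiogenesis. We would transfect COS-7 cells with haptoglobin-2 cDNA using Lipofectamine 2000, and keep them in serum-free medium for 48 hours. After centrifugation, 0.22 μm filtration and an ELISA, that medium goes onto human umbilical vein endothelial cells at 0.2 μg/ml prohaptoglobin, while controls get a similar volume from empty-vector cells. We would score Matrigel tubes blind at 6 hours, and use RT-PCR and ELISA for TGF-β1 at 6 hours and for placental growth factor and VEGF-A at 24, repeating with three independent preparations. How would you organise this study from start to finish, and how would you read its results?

Let's draw two arms, haptoglobin-2 and empty vector, and ask what travels into the endothelial dish. Both carry COS-7 secretions, residual transfection reagent and spent medium, so matched volumes account for most of the background.

Could overexpression release some additional angiogenic factor? It could, but that factor would have to rise enough above the control level to act after dilution. Haptoglobin is a normally secreted protein, and we have no particular reason to expect major stress or cell death. With similar producer-cell viability, this is a limit on final attribution that needn't stop a first look.

Next, do we actually have the precursor? COS-7 cells should process little of it, but an ELISA may recognise both forms. One reducing blot will distinguish intact prohaptoglobin from separate alpha and beta chains.

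So we make three paired preparations, check viability and precursor size, quantify, and dilute to 0.2 μg/ml, matching the control volume within each pair. We use early-passage endothelial cells in the same low-serum medium, on growth-factor-reduced Matrigel, with basal-medium and VEGF controls. At 6 hours we score total tube length and junctions blind. Parallel cultures supply RNA and supernatant for TGF-β1 at 6 hours, and for placental growth factor and VEGF-A at 24. We also assay the input media so that we count only what the endothelial cells add, acid-activating samples for total TGF-β1. Each preparation counts as one replicate.

If tube formation consistently exceeds the empty-vector control, we read that as preliminary evidence that prohaptoglobin promotes angiogenic behaviour. Rising transcripts and proteins would nominate mediators, although timing alone cannot establish a pathway, and 24-hour changes cannot explain 6-hour tubes. A flat result with a working VEGF control means no detectable effect at this dose. We can proceed as planned, then follow a positive result with immunodepletion, purified protein add-back and pathway blockade.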